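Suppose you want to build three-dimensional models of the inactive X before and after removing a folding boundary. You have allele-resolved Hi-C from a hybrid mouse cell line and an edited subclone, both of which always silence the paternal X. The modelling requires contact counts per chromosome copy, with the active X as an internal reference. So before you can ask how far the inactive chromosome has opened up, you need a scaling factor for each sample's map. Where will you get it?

You get it from the contacts that the X makes with other chromosomes. Total coverage is tempting, but it includes cis contacts, the very thing you are modelling, and these can make the inactive X look more plentiful than it is. You would divide away part of your signal. Can the unedited line calibrate this out? Not reliably, because the refolded chromosome may carry a bigger excess.

So remove duplicates, demand mapping quality of 30 or more on both sides, and retain only trans pairs, excluding those between the two Xs. Call each end's allele from its own variants, since its partner cannot tell you. Now divide the paternal-to-maternal count ratio on X by the same ratio for the pooled autosomes, leaving out obvious outliers. If the answer sits within the normalized autosomal scatter around one, use one. Otherwise, divide the inactive map's counts by it.

The cause of the cis excess is unproven, and trans counts might also respond to compaction, so check your factor against genomic DNA.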